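A gait analyst would naturally assume that signals recorded together can be fitted over one time window. But the curves used to estimate walking stability level off sooner for vertical force than for foot pressure position. One window catches a plateau in the first and an unfinished rise in the second. Identical settings can thus distort a comparison of unlike things.

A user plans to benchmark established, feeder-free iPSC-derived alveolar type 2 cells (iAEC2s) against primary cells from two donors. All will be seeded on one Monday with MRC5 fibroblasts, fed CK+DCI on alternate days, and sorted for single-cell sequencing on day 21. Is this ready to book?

This plan also fixes one window for things that move at different speeds, so it catches them at different stages. The iAEC2s reach confluence about three times sooner. Unlike a fitting window, the shared culture also changes its subjects: within a week, MRC5 cells lower SFTPC in iAEC2s and send some into a KRT17-positive transitional state. The resemblance would be understated, and reanalysis couldn't restore it.

Please revise before booking. Seed 5,000 primary cells with 50,000 fibroblasts per insert 21 days ahead. Plate iAEC2s without fibroblasts, at 400 cells/µL of Matrigel, 7 days ahead. Adjust those dates from a growth pilot, and bring us both at similar confluence on the same day.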